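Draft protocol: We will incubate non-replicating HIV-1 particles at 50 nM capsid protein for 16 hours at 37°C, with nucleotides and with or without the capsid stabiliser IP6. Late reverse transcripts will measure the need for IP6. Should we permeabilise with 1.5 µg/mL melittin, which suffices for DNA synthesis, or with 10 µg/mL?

Comments: You withdraw one support and count only the end product. Any second support will make the first seem unnecessary. Similarly, a mutant Alix fragment that loses one contact with its partner Gag still passes a binding test through the other.

Here, leftover membrane may protect the core, understating its need for IP6. Below about 2.5 µg/mL melittin, late DNA can form without added IP6, although the evidence is limited. Enough melittin for synthesis need not be enough for IP6 dependence.

1. Start at 10 µg/mL, and also test 1, 2.5, 5 and 20.
2. Run each dose with and without 40 µM IP6, including no-dNTP controls.
3. Choose a dose where the ratio of supplemented to unsupplemented late DNA reaches a high plateau and supplemented yield stays strong.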